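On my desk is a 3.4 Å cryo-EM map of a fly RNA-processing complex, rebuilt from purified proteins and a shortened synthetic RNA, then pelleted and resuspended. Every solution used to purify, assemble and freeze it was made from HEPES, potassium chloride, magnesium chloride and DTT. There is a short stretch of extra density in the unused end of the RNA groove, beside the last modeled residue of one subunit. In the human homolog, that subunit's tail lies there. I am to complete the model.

The main job is to trace the chain from the last modeled residue into that density and see whether the fly tail fits.

An empty RNA groove does make me pause. When a complex is assembled in concentrated nucleotide, some may stay in such a site through pelleting and dilution, and I would fit that reagent first to an isolated blob of the right size. But these solutions held only buffer, salts and DTT from start to finish. No free nucleotide was supplied, so there is none to carry over, and the homolog is a sensible guide.

I will align the fly and human tails to confirm that this segment is conserved, then extend the backbone as far as continuous density allows. Bulky side chains should set the register. After refining against one half-map, I will check the fit against the other and inspect the geometry and contacts. If those agree, I will assign the density to the tail and stop building where it fades. No extra preparation is needed.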